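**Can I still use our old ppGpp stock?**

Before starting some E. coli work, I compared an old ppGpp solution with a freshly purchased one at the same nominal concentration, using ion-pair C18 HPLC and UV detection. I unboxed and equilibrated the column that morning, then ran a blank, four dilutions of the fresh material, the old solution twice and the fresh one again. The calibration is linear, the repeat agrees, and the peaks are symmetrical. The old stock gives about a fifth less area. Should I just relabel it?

Yes, take the lower concentration at face value. Read the old solution's mean area off your calibration line, multiply by any dilution factor, and write that value and the date on the tube.

A low ppGpp area can be misleading once a C18 column has handled a few dozen bacterial extracts. The peak may then spread into sharp and flat portions, apparently because divalent metals have accumulated, and the integrator misses the flat one. That is when you would wash with EDTA before believing the number.

Your column came out of its box that morning and has received eight clean injections, with no extract to leave such deposits. Both solutions ran under the same conditions, and your closing standard held up. There is no reason to wash and repeat this comparison, or to use another kind of column.

Do the usual check for extra peaks, since breakdown products could matter in an enzyme assay. Use the fresh lot for future calibration, and freeze it in small aliquots.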